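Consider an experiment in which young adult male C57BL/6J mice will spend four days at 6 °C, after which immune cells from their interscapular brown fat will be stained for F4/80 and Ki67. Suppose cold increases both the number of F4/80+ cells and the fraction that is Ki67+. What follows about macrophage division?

A gate counts every cell bearing its marker. Its Ki67+ count therefore equals cycling macrophages plus any other cycling F4/80+ cells, and a larger sum cannot show which term grew. Here, new macrophages accumulate, yet immune proliferation transcripts lie mostly in dendritic cells. The monocyte-derived subset expresses Adgre1, the F4/80 gene, and probably supplies most of the rise, although its surface staining isn't established. Separating the terms requires more markers. Use single-cell RNA sequencing to distinguish dendritic cells from macrophages, overlay Adgre1, Mki67 and Birc5, and credit division to whichever clusters carry the proliferation transcripts.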